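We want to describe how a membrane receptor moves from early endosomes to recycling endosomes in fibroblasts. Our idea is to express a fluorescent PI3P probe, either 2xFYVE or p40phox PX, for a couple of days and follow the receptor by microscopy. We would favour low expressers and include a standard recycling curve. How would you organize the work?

First establish that probe-expressing cells still have a central recycling compartment. Load labelled transferrin for 45 minutes, stain Rab11a, and score both for central clustering in confocal images of a few dozen cells, low expressers included. Compare untransfected neighbours, tag alone, and a non-binding mutant (double C215S for 2xFYVE, R57Q for PX).

Both probes eliminate this compartment in Balb 3T3 fibroblasts while the recycling curve stays normal, and dimmer cells are not spared. If clustering falls, see whether shorter or weaker expression preserves it. Follow your receptor under conditions that match controls, or else omit the probe.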